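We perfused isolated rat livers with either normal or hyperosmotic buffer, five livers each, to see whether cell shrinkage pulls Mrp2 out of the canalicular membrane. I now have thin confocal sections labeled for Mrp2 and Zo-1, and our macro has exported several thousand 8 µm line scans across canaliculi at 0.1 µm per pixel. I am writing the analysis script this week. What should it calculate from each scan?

Most people would first divide Mrp2 in the middle of the canaliculus by cytoplasmic Mrp2, or take the fraction lying inside. Both blunt the difference, and the fraction can miss real retrieval altogether. The suspected, though unproven, cause is that a thin plane passes through microvilli in some canaliculi and bare lumen in others.

Have your script skip the middle and read Mrp2 at the junctions, where balanced Zo-1 peaks show that membrane is in focus.

First, filter on Zo-1 alone. Accept scans from straight, unbranched stretches with level tails, two maxima 0.8–2.5 µm apart and within 15% in height, and a trough below 20% of the weaker maximum. Only a few percent may pass. Retain up to 20–30 per image, favoring symmetry and deep troughs.

Next, center a 0.5 µm window on each maximum and total the Mrp2 as M. Total the neighboring outer 0.5 µm bands as N, and 1 µm bands on both cytoplasmic plateaus as F. Output **M/(N + F)** and compare per-liver averages. Internalization will push this value down.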